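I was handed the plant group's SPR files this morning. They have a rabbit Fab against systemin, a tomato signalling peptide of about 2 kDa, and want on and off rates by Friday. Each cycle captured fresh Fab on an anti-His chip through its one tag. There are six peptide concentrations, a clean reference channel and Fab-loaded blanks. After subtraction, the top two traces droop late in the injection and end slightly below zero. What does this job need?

I suspect binding is dislodging Fab, which peptide-free blanks cannot correct. The Fab is about 25 times heavier, so tiny losses matter, and a global 1:1 fit would probably inflate kd.

I'll fit the phases separately. I'll trim association before the droop, fit R = Req × (1 − exp(−kobs × t)), and take ka from the slope of kobs against molar concentration. For dissociation I'll use R = A × exp(−kd × t) + offset, allowing negative offsets. This workaround is unvalidated, so if shifting my windows moves the rates, I'll request biotin capture.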